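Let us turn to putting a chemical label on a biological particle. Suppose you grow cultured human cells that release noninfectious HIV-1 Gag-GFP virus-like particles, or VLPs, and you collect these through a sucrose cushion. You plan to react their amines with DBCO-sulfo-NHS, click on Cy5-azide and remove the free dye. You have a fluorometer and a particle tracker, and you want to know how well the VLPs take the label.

Notice the sucrose cushion. Extracellular vesicles resemble VLPs in size and density, so they come through it too. In these preparations the vesicles, though a minority, take most of the dye, and only about one VLP in twenty is detectably labelled. Dividing dye by particles hides that completely.

So here is what you do. Count total and green particles, and take the difference as your vesicle count. Prepare vesicles from cells transfected with a noncoding plasmid, and bring them to that same vesicle concentration. Label both stocks in triplicate, with controls lacking DBCO. Pellet through sucrose, recount, and read Cy5 against standards, subtracting the controls.

Now divide all the dye in your VLP preparation by its vesicles alone. Expect something near the dye per mock vesicle, which tells you that vesicles can account for the whole signal. Then image GFP and Cy5 at super-resolution, treating peaks over 200 nm apart as separate particles.

In your report, call the bulk figure an average over all particles, and give the small fraction of green particles carrying Cy5 as your VLP result.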